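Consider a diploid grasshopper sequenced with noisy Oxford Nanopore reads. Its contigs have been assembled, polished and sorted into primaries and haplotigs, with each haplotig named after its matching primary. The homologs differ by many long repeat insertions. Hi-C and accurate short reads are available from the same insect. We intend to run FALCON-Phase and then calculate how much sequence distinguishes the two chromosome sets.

Begin with how a haplotig forms. Where homologs diverge, the assembler builds a separate contig, which may end inside an insertion that the primary lacks. This happens whichever instrument supplied the reads.

Let the haplotig have length L and outermost aligned coordinates a and b. Default placement passes only b − a bases to mincing, so:

Loss = a + (L − b).

Summed across a large, structurally diverse genome, this can reach tens of megabases and understate divergence. Chaining cannot help, since it only joins matches between a and b.

The loss vanishes when a = 0 and b = L. If the sum is substantial, edit the placement script to report those haplotig coordinates, keep the aligned location on the primary, and rerun.

Discarded unique sequence would leave read k-mers missing at half the homozygous depth. That Merqury peak should therefore barely grow between the input and both phases combined. This verifies retention without establishing correct positioning or phase.

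Finally, pseudohaplotypes copy the primary wherever no haplotig exists, implying zero divergence there. Measure differences by aligning unzip-style haplotigs to the phased primary.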